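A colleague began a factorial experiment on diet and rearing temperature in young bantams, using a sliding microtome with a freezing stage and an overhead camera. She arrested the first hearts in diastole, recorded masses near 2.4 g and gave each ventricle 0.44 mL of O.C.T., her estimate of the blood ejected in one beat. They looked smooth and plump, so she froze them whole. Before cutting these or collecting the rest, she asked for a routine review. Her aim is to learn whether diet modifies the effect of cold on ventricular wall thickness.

The change that matters most is to cut the injection to about 0.22 mL per ventricle. One beat's worth of medium is enough to rupture the right wall while it freezes, and a full diastolic volume would be larger still. The probable reason is that the watery filling expands inside tissue that can no longer stretch. Using a sliding microtome does not remove this risk, and the smooth appearance before freezing does not show that her first hearts are intact.

She should prepare the rest as follows.

1. Weigh each arrested heart and work out 0.175 × M^1.05, which converts its mass M in grams to a predicted stroke volume in millilitres.
2. Deliver half of that to each ventricle, removing any overshoot while the medium is still liquid.
3. Begin with a few expendable hearts on her own freezing stage, and section them to look for right wall splits and escaped medium. Tearing calls for a smaller fraction. Collapse calls for a leak check before any increase. The evidence for one half is informal, and her equipment may freeze tissue differently.
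4. Hold the chosen fraction constant across every combination of diet and temperature.
5. Set the long axis perpendicular to the cutting plane before freezing, since oblique slices make walls look thicker.
6. Advance in 500 micrometre steps, photographing each transverse face on the holder with a calibrated scale.
7. Working toward the apex, identify the last two consecutive faces that retain the muscular right atrioventricular valve. Reject torn hearts, and average ten well-spaced measurements along each free wall on both faces.
8. Divide each mean by the equivalent diameter, 2 × √(A/π), using the total area A of that section.

The first batch should stay out of the comparison even if it is untorn, because its walls were stretched by a different fill. Her final values will support comparisons among treatments, although they need not match thickness in the beating heart.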